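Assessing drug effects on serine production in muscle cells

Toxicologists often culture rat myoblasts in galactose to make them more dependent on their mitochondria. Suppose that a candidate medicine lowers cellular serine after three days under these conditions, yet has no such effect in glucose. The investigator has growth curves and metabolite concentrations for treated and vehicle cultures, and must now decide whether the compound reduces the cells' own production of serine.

The nutrient that sustains a culture need not be the one that probes it. Here the resident nutrients make poor probes: galactose is slow to enter glycolysis, and glutamine contributes little label to 3-phosphoglycerate (3-PG). Prolonged glucose feeding would remove the effect under study, but an effect established over days can outlast a brief pulse.

The investigator therefore delivers concentrated [U-¹³C₆]glucose into the undisturbed, drug-containing medium, at the smallest dose found to label 3-PG well. Triplicate wells are quenched after 10 and 30 minutes. Mass spectra of 3-PG, phosphoserine and serine are corrected for natural abundance, and each M+3 signal is divided by the sum of M+0 to M+3.

When both groups label 3-PG strongly and alike, diminished product labeling implicates a later step. The earlier sample is preferable if phosphoserine plateaus, and the later one if medium serine dilutes the label.

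This measures handling of new glucose, leaving absolute flux on galactose unknown. Because experience is limited and glucose might reverse some effects immediately, pool sizes from unpulsed cultures should corroborate the conclusion.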